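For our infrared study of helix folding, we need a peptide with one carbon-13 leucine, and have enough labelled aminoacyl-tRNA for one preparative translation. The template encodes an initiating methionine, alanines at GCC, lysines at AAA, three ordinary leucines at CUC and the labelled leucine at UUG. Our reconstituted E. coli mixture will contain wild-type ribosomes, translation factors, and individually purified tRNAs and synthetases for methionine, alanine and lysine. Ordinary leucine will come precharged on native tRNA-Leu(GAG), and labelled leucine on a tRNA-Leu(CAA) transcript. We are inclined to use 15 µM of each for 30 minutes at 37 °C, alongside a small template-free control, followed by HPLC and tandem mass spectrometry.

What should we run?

The outcome that would spoil the infrared assignment is label at the wrong leucine, and your design guards against it well. CUC and UUG differ at both the first and third positions, so either leucine tRNA would have to tolerate two mispairs to read the other's codon. I would expect very little of that on wild-type ribosomes. Scrambling through recharging is also unlikely, since there is no leucyl-tRNA synthetase to put released leucine onto the wrong tRNA. The unmodified transcript may decode more slowly than a native tRNA, but it has no cognate competitor at UUG.

Leaving out the synthetase does mean that each leucine tRNA delivers only once. Every peptide consumes three ordinary leucines and one labelled leucine, so 15 µM of each caps the product at 5 µM. At least two thirds of your irreplaceable label would then never reach full-length peptide. Ribosomes starved at CUC could also stall, release fragments or become more prone to misreading. The ceiling is certain, although I cannot tell whether your mixture is productive enough to reach it.

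Deacylation at 37 °C could lower the yield further. Binding to EF-Tu protects the ester, so 30 minutes is reasonable provided there is enough factor for the whole charged pool. A longer incubation would gain little once either leucine donor was spent.

I would keep the labelled tRNA at 15 µM and raise the precharged tRNA-Leu(GAG) to about 50 µM, slightly above the three-to-one demand. Set EF-Tu to cover those 65 µM plus your alanine and lysine tRNAs, probably 80 to 100 µM in all, so that the extra native tRNA does not leave the labelled transcript unprotected. Then run the 30 minutes at 37 °C with the small template-free control, HPLC and tandem mass spectrometry as planned.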